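An RNA pulldown is meant to reveal which RNAs travel with a chosen protein. Adding the detergent Empigen supposedly leaves only direct or crosslinked contacts. However, the exon junction complex closes so securely around spliced RNA that even an indirectly attached subunit still brings it down.

Transposase-based sequencing preparation needs double-stranded DNA, so extracting with strand-separating alkali supposedly defeats it. Some alkaline extracts nonetheless perform well after clean-up, through a mechanism that remains unknown. In each case, a real result could be disbelieved because the treatment's destructiveness was overestimated.

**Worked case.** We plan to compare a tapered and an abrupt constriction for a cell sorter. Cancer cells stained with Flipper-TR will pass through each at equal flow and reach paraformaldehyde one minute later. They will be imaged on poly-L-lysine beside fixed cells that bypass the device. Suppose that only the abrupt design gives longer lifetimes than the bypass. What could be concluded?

Once again a reading follows a treatment expected to abolish it, and the small feature being sensed may be tougher than the whole. Fixative stands where detergent and alkali stood, while lipid packing supplies the signal. Dismissing the difference because most lipids remain mobile would throw away evidence against the abrupt design.

Lifetime differences can survive when cells are stained alive and fixed before they recover. Protein crosslinks may be responsible, but that is untested, and the evidence covers one cell line. The result would therefore be consistent with greater tension one minute after the abrupt constriction. To support it, give all groups 4% paraformaldehyde for 15 minutes at room temperature, two rinses and an equal wait before imaging. Add cells allowed ten minutes of recovery, which should approach baseline, and cells fixed while swollen in half-strength PBS, which should exceed full-strength controls. Report the relative shift without converting it to tension through a live-cell calibration.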